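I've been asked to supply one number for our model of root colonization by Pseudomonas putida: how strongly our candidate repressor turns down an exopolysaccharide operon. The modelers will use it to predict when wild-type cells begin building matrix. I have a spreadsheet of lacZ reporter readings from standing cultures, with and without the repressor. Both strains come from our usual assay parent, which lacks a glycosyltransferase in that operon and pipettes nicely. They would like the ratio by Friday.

I could divide one column by the other, but the model describes cells that make polysaccharide, and neither of these strains does. Their shared deletion only cancels if it leaves the repressor's effect alone. Blocking synthesis can produce apparent repression that almost disappears in producing cells, even with no other regulatory gene touched. I might give the modelers a switch that the wild type barely uses.

So their number has to come from an intact pair. I need the same reporter in wild type, the repressor mutant, the transferase mutant and the double mutant. I'll grow independent cultures of all four together, standing, since shaking could change the answer.

The producers will clump. I'll homogenize whole cultures and see whether repeat aliquots agree, as I can't assume that treatment works. Miller units are 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600). If lumps remain, I'll lyse thoroughly and normalize all four to total protein in the assayed lysate.

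For each background I'll calculate the fold change and absolute difference. The interaction term of a two-way ANOVA on log activity will test whether the fold changes differ.

If they agree, the spreadsheet is usable for these conditions. If only the transferase mutants show repression, I'll rebuild the strains to exclude secondary mutations. Should it persist, I'll label it background dependent and keep it out of the wild-type model. If the intact pair barely differs, I'll also test other matrix components with deletions and reporters, because the model may need a different target, even if this polysaccharide is essential.

The evidence for this problem is narrow, and feedback or stress is only a possible cause. Our strains may be fine, and the four-way comparison will tell me. I'll let the modelers know today that their parameter must wait for it.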